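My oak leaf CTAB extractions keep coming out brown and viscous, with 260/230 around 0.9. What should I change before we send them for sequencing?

The brown colour is most likely oxidised polyphenols, and the viscosity is polysaccharide. I'd re-extract with a sorbitol prewash, which removes much of both before lysis.

Grind 50 mg of the youngest leaf available in liquid nitrogen. Before it thaws, add 1.5 ml of cold wash buffer (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol), working in a fume hood. Spin at 5,000 g for five minutes and repeat until the supernatant is no longer slimy.

Lyse for 45 minutes at 65°C in 3% CTAB buffer with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol, then extract twice with chloroform:isoamyl alcohol. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, precipitate briefly with room temperature isopropanol, and wash twice with 70% ethanol. Include an RNase treatment.

Try four samples first, looking for a pale pellet, 260/230 above 1.8 and reasonable agreement between Qubit and NanoDrop. If they're still viscous, halve the tissue. If they're colourless and fluid but the ratio stays low, do a bead cleanup.

For irreplaceable extracts, try an inhibitor removal column, though for long reads I'd use a gravity column such as Genomic-tip to limit shearing.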